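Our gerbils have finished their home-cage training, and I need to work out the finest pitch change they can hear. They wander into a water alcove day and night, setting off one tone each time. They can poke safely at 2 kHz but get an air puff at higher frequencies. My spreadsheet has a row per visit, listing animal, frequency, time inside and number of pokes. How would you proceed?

Start with a histogram of time inside on safe visits. A sharp cluster of very short, nearly pokeless stays probably represents gerbils that weren't trying to drink. Calling those stays withholding adds false alarms and makes hearing look worse.

If you see that cluster, set one cutoff just above it and drop all shorter rows, whatever the tone or response. Convert withholding rates to normal quantiles, subtract safe from punished, and find where this d′ crosses 1. Give the all-visits threshold too, since some hasty exits are real responses to the warning tone.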